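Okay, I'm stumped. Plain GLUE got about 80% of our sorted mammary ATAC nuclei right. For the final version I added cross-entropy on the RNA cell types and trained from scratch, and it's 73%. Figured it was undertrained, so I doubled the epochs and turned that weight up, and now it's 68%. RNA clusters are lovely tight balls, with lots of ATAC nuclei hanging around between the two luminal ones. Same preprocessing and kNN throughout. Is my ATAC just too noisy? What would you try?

My bet is the added loss, since the same ATAC data already gave you 80%. RNA cross-entropy tends to lower GLUE's ATAC accuracy, even for types present in both datasets. It probably rewards separating RNA types using features ATAC may not share, so RNA collapses into balls and ATAC gets stranded between them. Turning the weight up would worsen that, though you changed epochs too.

I'd go back to plain GLUE and fit kNN or logistic regression on the frozen RNA embedding. To confirm the cause, compare zero, 1%, 10% and 100% of your first weight, with the original schedule and three seeds each. I'd expect zero to win or tie. If it doesn't recover about 80%, look for an unintended code change or ordinary seed variation.

If you want to beat the baseline:

- Check that luminal progenitor and mature luminal markers, such as Elf5, Kit, Esr1 and Foxa1, have linked peaks in the guidance graph.
- Compare fragments, TSS enrichment and doublet scores between stranded and correctly placed nuclei. Filter harder only if the stranded ones are clearly worse.
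- Cluster ATAC alone and take each cluster's majority label, which often rescues ambiguous nuclei.
- As a long shot, fine-tune from plain GLUE with a tenfold lower learning rate, a small ramped weight and label smoothing around 0.1, stopping if modality mixing drops. Keep it only if the ATAC gain exceeds seed variation.

Set aside some sorted nuclei, ideally a whole sample, before tuning so that your final accuracy stays honest. If nothing wins, plain GLUE is a perfectly good final version.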